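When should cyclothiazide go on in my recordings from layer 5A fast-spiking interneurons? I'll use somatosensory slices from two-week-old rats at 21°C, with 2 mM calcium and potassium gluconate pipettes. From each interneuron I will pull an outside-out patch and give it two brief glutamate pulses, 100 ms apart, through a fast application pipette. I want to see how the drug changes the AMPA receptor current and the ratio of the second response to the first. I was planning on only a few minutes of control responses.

A few minutes of control responses will do. A long wait is needed when these interneurons are driven by a patched layer 5A pyramidal cell in rat somatosensory slices. There, rising transmitter release nearly doubles the response over 20–30 minutes and lowers the second-to-first ratio. Your glutamate comes from an application pipette onto excised membrane, so presynaptic release plays no part.

Position the patch at the solution interface, fix the holding voltage, and repeat your pulse pair at an interval that allows full recovery. Average the control sweeps. Add cyclothiazide to both the control and glutamate streams, keeping the solvent concentration constant, and average the same number of sweeps once its effect has settled. Apply your normal criteria for seal quality and solution exchange.

For each patch, compare peak current, decay time and the second peak divided by the first, before and during the drug. Take your control responses as soon as the patch is in position, and then go straight to cyclothiazide.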